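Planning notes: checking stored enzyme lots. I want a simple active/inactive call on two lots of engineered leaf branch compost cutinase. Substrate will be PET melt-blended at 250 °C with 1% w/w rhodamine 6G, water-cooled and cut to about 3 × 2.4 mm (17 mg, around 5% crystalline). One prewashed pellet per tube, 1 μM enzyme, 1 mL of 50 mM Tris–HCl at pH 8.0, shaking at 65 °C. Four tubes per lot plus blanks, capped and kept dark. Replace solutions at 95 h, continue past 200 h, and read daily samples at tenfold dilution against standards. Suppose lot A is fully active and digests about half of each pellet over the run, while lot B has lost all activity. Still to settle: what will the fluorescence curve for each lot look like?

My first question is whether dye escapes without digestion, since 65 °C is near the glass transition of wet PET. To mimic lot A, though, a bulky cation would have to diffuse through hundreds of micrometres of polymer. I'd expect roughly micrometres, so a prewashed pellet should leak little, and the blanks will show how much.

Next I'll check the acid. Half a pellet is about 44 μmol of repeat units, releasing roughly 45 to 90 μmol of acid. Two fills supply 100 μmol of Tris, only about half of it as base. The pH will therefore fall substantially, and that, with gradual enzyme ageing, should slow digestion late in each fill. This bends the curve without hiding activity.

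Then there is the reading range. Half a pellet releases 85 μg of dye, roughly 90 μM per fill if evenly split, or 9 μM after dilution. That is bright enough for inner filtering to compress the upper readings, so I'd dilute further if they leave the standards' linear range. It couldn't make them resemble blanks.

I expect lot A to rise well above background within the first day or two, then flatten towards 95 h. Its fluorescence will drop to near zero at the solution change and, assuming the replacement contains fresh enzyme, climb and taper again. Plotted cumulatively, that gives two successive rises totalling roughly 85 μg. Lot B should stay low and nearly flat, tracking the blanks through both periods. The active/inactive call should be clear.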